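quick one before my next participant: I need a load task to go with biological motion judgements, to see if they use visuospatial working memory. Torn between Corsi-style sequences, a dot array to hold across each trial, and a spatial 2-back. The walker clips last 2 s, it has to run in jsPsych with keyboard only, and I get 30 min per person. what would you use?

Use the dot array. It loads memory throughout the 2 s clip, needs just one keypress, and is easy to build in jsPsych. Corsi is awkward without a mouse, and a 2-back adds updating and competing responses, which makes any interference hard to call visuospatial.

I'd run each trial like this:

1. Show fixation for 500 ms.
2. Show one or four dots for 500 ms, at random, well-separated positions outside the walker's area. Avoid a visible grid, which invites naming.
3. Leave a 500 ms blank so they can finish encoding.
4. Play the walker for 2 s, then collect the judgement with F or J.
5. Show one probe dot and ask whether it matches a remembered location, using D or K. Make half the probes match, and keep the others clearly away from all the original dots.

Include a no-load condition with the same displays, where they ignore the dots and press either key at the probe. At roughly 7 s a trial, 48 trials in each of the three conditions takes about 17 minutes. That leaves room for instructions, practice, breaks and 24 trials of the four-dot task with the walker ignored. Use short, counterbalanced blocks.

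The main thing to check is that walker accuracy is off ceiling, since clean walkers are so easy that load may do nothing. Add noise dots until it is around 75 to 80%, and aim for similar accuracy with four memory dots, dropping to three if necessary. Analyse memory accuracy as well, because people may protect a task placed inside a memory delay and let the dots take the cost. If only memory drops, don't conclude that walkers need no working memory. Try a later version that starts and ends both tasks together and asks just one question at random.

If load does hurt, a follow-up with a difficulty-matched digit load will tell you whether the effect is specifically visuospatial. If you care about sequential spatial memory, show the dots one at a time and keep the same probe.

Preload the clips and run ten trials yourself to check the saved data. If your next participant is only minutes away, count them as a pilot.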